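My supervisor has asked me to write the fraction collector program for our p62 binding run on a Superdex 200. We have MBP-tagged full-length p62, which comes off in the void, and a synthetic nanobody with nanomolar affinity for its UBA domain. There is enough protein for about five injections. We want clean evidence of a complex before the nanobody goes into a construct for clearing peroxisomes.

I am tempted to collect only the void, but an untouched PB1 domain does not guarantee surviving polymers. A UBA nanobody can dismantle them, although I know of just one example. I will therefore spend one injection on identically tagged K7A/D69A p62. With nanobody in excess, I will collect right through its free peak and check gels for intact p62 arriving late, near that mutant. Such a shift would mean our construct might need crowded targets. A densely coated peroxisome could qualify, but I would not promise activity against soluble proteins.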